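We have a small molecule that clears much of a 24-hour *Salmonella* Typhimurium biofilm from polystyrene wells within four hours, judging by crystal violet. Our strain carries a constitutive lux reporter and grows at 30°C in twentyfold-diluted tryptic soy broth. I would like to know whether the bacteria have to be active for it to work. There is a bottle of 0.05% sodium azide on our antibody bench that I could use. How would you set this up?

Expect to need about 6% (w/v) azide for 2 hours. Your preservative solution would probably leave cells responding, falsely suggesting that activity is unnecessary. That estimate is lightly tested, so titrate 0.5–10% in broth on established biofilms, reading luminescence every 15 minutes, and pick the lowest dose that sustains background. After pretreatment, compare compound with vehicle, both with azide maintained and with it removed. If azide alone preserves biomass and dispersal occurs only after removal, active cells are probably required. Azide is potentially lethal, so weigh it in a hood and wash before acidic steps.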